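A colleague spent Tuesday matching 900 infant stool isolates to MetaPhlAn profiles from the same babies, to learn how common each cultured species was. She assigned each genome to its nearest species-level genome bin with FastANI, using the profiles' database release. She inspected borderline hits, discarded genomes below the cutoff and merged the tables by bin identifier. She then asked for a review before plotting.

The merge is premature. MetaPhlAn's markers can place an entire bin's isolates under another identifier, despite strong FastANI hits and a matching database, producing false absences or borrowed abundances. Inspecting borderline hits cannot reveal this.

She should simulate reads separately from a few genomes in every bin and from every discarded genome, then profile them exactly as she did the infant samples. Bins that consistently return another label should take it, and mixed bins need every member profiled. Discarded genomes that MetaPhlAn assigns should be restored under that label before she merges again.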